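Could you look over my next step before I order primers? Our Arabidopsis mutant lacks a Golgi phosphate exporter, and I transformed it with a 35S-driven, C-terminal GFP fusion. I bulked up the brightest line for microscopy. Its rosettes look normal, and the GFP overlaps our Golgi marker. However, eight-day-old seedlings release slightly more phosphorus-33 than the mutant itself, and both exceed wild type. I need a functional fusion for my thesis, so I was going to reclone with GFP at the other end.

You chose the brightest 35S line, and that may explain the result. Surplus exporter can reach the plasma membrane and probably release phosphate there, even with healthy rosettes and mainly Golgi fluorescence.

Keep the tag and change the promoter. Make at least two native-promoter lines in the mutant, quantify transcript relative to wild type, and assay them with wild type, the mutant and your bright line. After about two hours of loading and a cold wash, follow release into unlabeled phosphate medium. Divide released counts by released plus retained counts. Wild-type values at native expression validate your fusion.

Study the bright line separately. Check nitrate release for general leakage, and look for weak edge fluorescence using an outline stain and the same settings for all lines. Compare transient overexpression with empty vector in wild-type leaves, where increased efflux cannot reflect failed complementation. You can also try 100 micromolar brefeldin A against solvent. It should suppress the mutant's excess more than the overexpressor's, but that contrast is unproven, and the drug affects other trafficking.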